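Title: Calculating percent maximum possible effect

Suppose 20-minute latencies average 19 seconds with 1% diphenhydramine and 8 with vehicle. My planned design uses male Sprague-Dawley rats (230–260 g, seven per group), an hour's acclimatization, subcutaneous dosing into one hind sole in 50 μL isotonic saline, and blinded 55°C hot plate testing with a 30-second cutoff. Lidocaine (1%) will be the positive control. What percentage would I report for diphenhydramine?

Percent maximum possible effect expresses the increase in latency as a fraction of the largest increase the cutoff allows. With vehicle as the reference, the observed increase is 19 − 8 = 11 seconds, and the available increase is 30 − 8 = 22 seconds.

The puncture and 50 μL of fluid could alter heat sensitivity through irritation or swelling. However, the vehicle group receives the same injection and is tested at the same time, so that effect is already represented in the reference. Eight seconds is also an ordinary latency at 55°C. Even shifting the reference by a second either way would only move the result to about 48% or 52%.

Diphenhydramine can also sedate, which might delay a response without numbing the paw. A 1% solution supplies 0.5 mg in 50 μL, or roughly 2 mg/kg in these rats. That systemic dose is unlikely to more than double the latency, whereas the local concentration is ample for sodium channel block. A local anaesthetic effect is the likelier explanation, and lidocaine provides a suitable comparison, with responses of the injected paw scored in every group.

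The value to report is 100 × (19 − 8)/(30 − 8), or 50% of the maximum possible effect at 20 minutes, stating that it was calculated against the vehicle mean with a 30-second cutoff.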